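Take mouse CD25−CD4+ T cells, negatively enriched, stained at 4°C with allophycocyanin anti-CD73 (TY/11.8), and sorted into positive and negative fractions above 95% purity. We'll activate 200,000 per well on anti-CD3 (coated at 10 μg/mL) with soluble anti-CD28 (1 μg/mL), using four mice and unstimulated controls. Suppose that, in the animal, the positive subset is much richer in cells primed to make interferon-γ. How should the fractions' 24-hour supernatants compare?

I picture a primed CD73-positive cell leaving the mouse. It is chilled, picks up antibody, passes through the sorter and waits in a collection tube. Its priming lies in accessible chromatin and transcription factors such as T-bet, which a few cold hours won't erase. Once warm and settled on anti-CD3, with CD28 engaged, it can begin secreting interferon-γ within hours. A naive cell needs days of differentiation to match that.

My first hesitation is that only the positive cell arrives coated in antibody. Could that stimulate it? CD73 is GPI-anchored, and clustering such proteins can assist T cell activation. But this cell was stained cold and washed, no crosslinker is added, and few Fc receptor-bearing cells remain. Any extra signal should be small beside anti-CD3 coated at 10 μg/mL plus anti-CD28. To create or erase the expected difference, the antibody would have to make naive cells into rapid producers or largely silence primed ones, and neither is plausible. Stained and unstained aliquots of unsorted cells would reveal any modest shift.

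I also wonder whether the cell suppresses itself by making adenosine over the following hours. That requires extracellular AMP, and some will come from stressed or dying neighbours. However, none is supplied, most CD39-rich regulatory cells left with the CD25 fraction, and adenosine is diluted, taken up and deaminated. It might trim output, but it would need to cut it severalfold to cancel a large excess of primed cells, which is unlikely under such strong stimulation.

So I expect the cells still to reflect their state in the animal, with little division by 24 hours to blur the comparison. The CD73-positive supernatants should contain clearly more interferon-γ than the matched negative ones, with little or none in unstimulated wells. I would read that as CD73 marking a population richer in primed cells, without inferring that it causes the priming.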